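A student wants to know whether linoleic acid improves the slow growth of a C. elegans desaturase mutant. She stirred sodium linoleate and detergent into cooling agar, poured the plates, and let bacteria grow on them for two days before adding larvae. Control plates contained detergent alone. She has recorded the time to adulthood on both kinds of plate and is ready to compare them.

A growth response requires lipid to reach the worm, so the interpretation follows from the feeding route. When a free fatty acid is mixed into bacteria just before seeding, it can fail to rescue, presumably through poor uptake, and its salt may fail too. That route calls for the methyl ester.

Here, the bacteria grew on agar containing salt and detergent, taking up lipid as they multiplied. This is a separate, established route, so she needs no change of reagent. She should compare developmental times with the detergent controls, treating plates as replicates.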